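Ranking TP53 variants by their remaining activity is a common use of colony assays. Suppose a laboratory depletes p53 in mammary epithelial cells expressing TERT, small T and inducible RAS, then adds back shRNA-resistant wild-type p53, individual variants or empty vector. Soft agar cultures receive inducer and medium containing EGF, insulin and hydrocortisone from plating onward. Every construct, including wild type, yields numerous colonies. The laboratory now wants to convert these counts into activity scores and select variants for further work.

A ranking requires reference lines that differ. When wild type and empty vector give similar counts, scaling variants between them mostly magnifies noise. The medium is a likely cause, because uninterrupted EGF, insulin and hydrocortisone can permit colony growth despite functional p53.

Establish separation between the references first. Wash the cells free of supplements and plate them with RAS inducer in both agar layers and the overlay, omitting all three supplements. Restore the supplements on day 3, continue complete feeds with inducer every two to three days, and count at about three weeks. Keep volumes equal, since agar dilutes each feed. This schedule rests on knockdown in one mammary system, so verify it for add-back lines against continuous supplementation.

Once wild type gives few colonies and empty vector gives many, replate the panel and calculate:

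Relative activity = (empty vector count − variant count) ÷ (empty vector count − wild-type count).

Scores near one indicate wild-type-like suppression. They describe activity after transient supplement deprivation, which may include effects on stress survival.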